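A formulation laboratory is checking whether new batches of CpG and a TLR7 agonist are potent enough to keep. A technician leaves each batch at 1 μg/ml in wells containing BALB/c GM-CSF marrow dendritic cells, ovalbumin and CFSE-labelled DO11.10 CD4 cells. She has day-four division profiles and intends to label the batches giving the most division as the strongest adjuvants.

Division in such wells reflects stimulation opposed by two induced suppressors, nitric oxide and prostaglandin E2.

**Would blocking nitric oxide synthase suffice?** No. Prostaglandin E2 keeps suppressing, so little division returns.

**What should she run?** She needs solvent, 40 μM L-NMMA, 10 μM indomethacin and both drugs from setup, dividing each response by that arm's antigen-only value.

**Does the best rescued response identify the best adjuvant?** It may not. Weaker suppression and lower nitrite and prostaglandin E2 without drugs may predict better. That evidence is limited, so she should confirm in mice around day eleven.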